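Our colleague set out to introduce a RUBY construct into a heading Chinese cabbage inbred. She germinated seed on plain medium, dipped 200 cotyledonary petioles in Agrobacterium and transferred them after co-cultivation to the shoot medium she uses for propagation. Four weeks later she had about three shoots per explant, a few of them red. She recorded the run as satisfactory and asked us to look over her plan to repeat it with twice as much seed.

Shoot counts after inoculation reflect tissue whose regeneration has been suppressed, often by about half. Before scaling up, she should germinate seed on 50 µM tenoxicam, an immunity dampener, and omit it thereafter. That may add around 40% to total shoots, whereas supplying it during co-cultivation or shoot induction brings no benefit. Evidence is limited, so she should include solvent-treated seedlings. Her propagation medium also needs checking, because infection raises the NAA requirement. She should compare her current level with several higher ones on dipped petioles, keeping cytokinin fixed.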